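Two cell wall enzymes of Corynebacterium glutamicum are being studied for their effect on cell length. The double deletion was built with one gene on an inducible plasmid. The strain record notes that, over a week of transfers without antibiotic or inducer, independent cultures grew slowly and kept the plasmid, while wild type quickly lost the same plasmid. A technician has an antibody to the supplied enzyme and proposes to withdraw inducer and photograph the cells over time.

Question 1. Withdrawing inducer is the standard approach, but it can leave enough protein to soften a phenotype. When is it a mistake to settle for it?

Answer. It is a mistake when the only reason for keeping the plasmid is that the deletion could not be made without it. Uneven recombination or a small growth disadvantage can keep a viable mutant from being recovered. One should then attempt curing, compare genomes before and after, test any additional mutation, and assay the verified null without antibiotic or inducer.

Question 2. Does that concern apply to this strain?

Answer. No, it does not. The mutant has already had many generations in which to shed the plasmid, and it kept it in independent cultures. Wild type lost the same plasmid readily, so the plasmid is not simply very stable. This indicates that mutant cells which lose it die or grow very poorly under these conditions. The slow growth without inducer is consistent with leaky expression keeping the cells going. The technician's proposal is the appropriate experiment.

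Question 3. How should the work be carried out and reported?

Answer. Start several cultures from frozen stock with antibiotic and inducer. In early exponential phase, wash the cells and resuspend half with inducer and half without, keeping the antibiotic equal. Handle wild type and both single mutants, each carrying empty vector, in the same way. Dilute as needed so that entry into stationary phase does not alter cell length.

About once per doubling, record optical density, photograph cells and collect a sample for immunoblotting. Measure lengths by the same rule in every sample, treating each culture as one replicate. Plot length and growth against the amount of enzyme remaining, and state the blot's detection limit. Report the cells as deleted for one enzyme and depleted of the other, since even an undetectable band does not establish complete absence.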